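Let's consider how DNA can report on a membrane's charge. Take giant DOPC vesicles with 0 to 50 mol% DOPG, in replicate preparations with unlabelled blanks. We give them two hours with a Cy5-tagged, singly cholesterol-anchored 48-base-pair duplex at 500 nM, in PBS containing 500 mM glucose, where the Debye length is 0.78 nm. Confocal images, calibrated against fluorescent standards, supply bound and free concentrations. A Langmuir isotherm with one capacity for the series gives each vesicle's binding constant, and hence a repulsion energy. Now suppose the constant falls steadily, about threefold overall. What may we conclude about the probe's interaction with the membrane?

A threefold fall in the binding constant corresponds to kT ln 3, about 1.1 kT or 2.7 kJ/mol. That is a small energy, so it is worth asking whether the ingredients could produce it by another route.

DOPG might alter capacity as well as affinity. At one probe concentration the two cannot be separated, and any loss of capacity would appear as a lower constant. At low occupancy, though, capacity would have to fall threefold to explain the whole trend. DOPC and DOPG have the same chains and similar molecular areas, and both form fluid bilayers here. The ceiling on coverage is set mainly by crowding and repulsion between duplexes, which should change little in the same buffer. Near saturation a smaller capacity change would matter more, so a titration at the two extremes would refine the energy, but a shared capacity is reasonable.

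Cy5 also does more than report, since it has some affinity for lipid and its brightness depends on its surroundings. Its binding is weak beside that of cholesterol, however, and a cationic dye would favour DOPG, opposing your trend. A steady threefold dimming of a mostly water-exposed label is unlikely.

The glucose raises viscosity and slightly lowers the dielectric constant, but it does so throughout the series. Two hours remains ample for diffusion, and the effect on screening is only a few percent. The PBS keeps the duplex paired, and its monovalent cations screen charge without appreciably bridging DNA to lipid.

You may conclude that negative membrane charge progressively weakens attachment, with an apparent penalty of about 1.1 kT at 50 mol% DOPG relative to DOPC. Screened electrostatic repulsion is the likeliest cause. The modest size makes sense because, with a 0.78 nm Debye length, only the few phosphates nearest the anchor feel much of the field, while most of the 16 nm duplex can point away. The figure applies to this probe in this buffer.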